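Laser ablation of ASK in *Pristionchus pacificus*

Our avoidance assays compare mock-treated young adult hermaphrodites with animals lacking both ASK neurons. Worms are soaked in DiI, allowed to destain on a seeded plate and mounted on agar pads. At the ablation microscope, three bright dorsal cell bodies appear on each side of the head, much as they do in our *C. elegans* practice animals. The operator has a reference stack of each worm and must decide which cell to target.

1. Find ADL first by its axon, which bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. This anchor is needed because dye uptake differs between homologs even when patterns match.
2. Count forward from ADL, the posterior cell, and target the middle one. The likely front-to-back order is ADF, ASK, ADL, since ASI stays unfilled.
3. Spare the anterior cell. The *C. elegans* order (ASK, ADL, ASI) would make it your target, but its two cilia and bulbous base provisionally mark it as ADF.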